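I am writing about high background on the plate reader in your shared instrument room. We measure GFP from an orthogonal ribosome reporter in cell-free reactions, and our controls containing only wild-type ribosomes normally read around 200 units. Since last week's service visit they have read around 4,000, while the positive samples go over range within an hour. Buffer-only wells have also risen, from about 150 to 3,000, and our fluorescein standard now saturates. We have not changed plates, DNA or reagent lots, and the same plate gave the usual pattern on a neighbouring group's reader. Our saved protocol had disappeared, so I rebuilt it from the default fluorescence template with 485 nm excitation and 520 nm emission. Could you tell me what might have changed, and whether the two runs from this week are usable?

The most likely cause is a higher detector gain in the rebuilt protocol. Your controls and buffer both rose twentyfold, the standard saturates, and the plate reads normally elsewhere, which all points to the signal being scaled up. The default template may use a high fixed gain or adjust automatically to a dim well.

Look for the original settings in an old data export, and copy the gain, bandwidths, read height and top or bottom optics. Otherwise, set the gain so that a finished, bright positive reads about 70% of maximum, then fix it. Check with buffer and a fluorescein dilution series. If identical settings still give high readings, ask the service engineer whether the filters, detector or calibration changed.

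This week's runs are partly usable. Readings below saturation can be compared within each run after subtracting buffer, provided they are in the linear range, so you may recover early rates. Over-range values are lost, and raw numbers won't be comparable with older runs. If you kept the plates cold, dark and sealed, reread them at lower gain for approximate endpoints, since GFP is quite stable. Repeat any run for which you need full kinetics.

Once it works, export a copy of the protocol and include an on-scale fluorescein standard on every plate.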